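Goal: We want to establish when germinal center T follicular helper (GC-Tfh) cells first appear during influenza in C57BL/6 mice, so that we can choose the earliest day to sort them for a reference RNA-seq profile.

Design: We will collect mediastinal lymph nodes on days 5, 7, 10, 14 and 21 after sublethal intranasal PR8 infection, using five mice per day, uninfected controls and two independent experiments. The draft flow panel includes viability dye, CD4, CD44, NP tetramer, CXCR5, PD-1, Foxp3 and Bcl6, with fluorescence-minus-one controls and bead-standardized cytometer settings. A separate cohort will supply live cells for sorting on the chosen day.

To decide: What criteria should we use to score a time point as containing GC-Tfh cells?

The CXCR5-high, PD-1-high gate gets its meaning from tissues with established germinal centers, where many of the brightest cells really do sit inside them. We are asking it to work before those structures necessarily exist. Around days 5 to 7, recently primed CD4 cells can already express CXCR5, PD-1 and Bcl6 while still at the border of the follicle, although results differ between labs on how closely these early cells resemble GC-Tfh cells. We could therefore call an early day positive and build our reference profile from precursors.

Our controls do not resolve this. Fluorescence-minus-one tubes and beads make the gates consistent, but cannot tell us where a cell was. Foxp3 removes follicular regulatory cells, and the tetramer and uninfected mice largely rule out unrelated background responses, yet an influenza-specific precursor passes all those tests. Tightening the PD-1 gate is also unlikely to suffice, since abundant antigen itself drives PD-1 up.

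Staining for germinal center B cells would get us closer, although GL7, Fas and Bcl6 can also rise before B cells form an organized center. Because our claim concerns first appearance, we need to see the structure with T cells inside it. Mediastinal nodes are small and germinal centers unevenly distributed, so whole nodes from a few extra mice would serve better than halves of our flow samples.

I propose that we score a day as positive only when flow and tissue agree. By flow, we should require a distinct population of live CD4-positive, CD44-high, tetramer-positive, Foxp3-negative cells that are high for CXCR5, PD-1 and Bcl6, using gates set on day 14 and applied throughout. A reasonable working threshold is at least 50 events, clearly above uninfected background, in four of five mice in both experiments. In sections from three parallel mice per day, most should show Bcl6-positive B cell clusters within IgD-negative areas of follicles, containing CD4-positive, PD-1-bright cells.

I expect day 10 to qualify and day 5 to fail, but I am unsure about day 7. We should sort on the earliest day meeting both criteria, using the matching tetramer and surface gates, since Bcl6 and Foxp3 staining requires fixation.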